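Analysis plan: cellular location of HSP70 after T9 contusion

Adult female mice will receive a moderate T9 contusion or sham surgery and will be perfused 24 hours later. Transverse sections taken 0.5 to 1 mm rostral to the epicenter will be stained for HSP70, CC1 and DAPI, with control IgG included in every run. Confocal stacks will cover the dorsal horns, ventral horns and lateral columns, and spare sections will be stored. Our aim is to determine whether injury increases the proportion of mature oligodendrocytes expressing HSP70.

We will classify a grey matter cell as a mature oligodendrocyte only if it has nuclear SOX10 as well as CC1. At this time and distance from a contusion, neurons can become CC1-positive, so CC1 alone could make neuronal HSP70 appear oligodendroglial. Shams cannot reveal this because the labelling follows injury, and clean IgG controls do not establish cell identity. The supporting evidence is sparse and qualitative, so the following steps are precautions that will also measure the problem in our tissue.

1. Grey and white matter will be scored separately, at matched distances from the epicenter and equivalent sham levels.

2. Spare sections will be stained for HSP70, CC1, NeuN and SOX10. For each mouse, we will estimate f, the fraction of CC1-positive grey matter cells that are neurons, from NeuN overlap within single cells, and compare it between groups.

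3. Large cell bodies with large, pale nuclei will be flagged as probable neurons. Because injury can weaken NeuN, a negative stain will not qualify a cell as glial.

4. HSP70 positivity will be calculated per mouse for confirmed oligodendrocytes (O) and CC1-positive neurons (N). The rate based on CC1 alone equals f × N + (1 − f) × O, and can rise while O stays constant.

5. Our primary comparison will be O in injured versus sham mice. We will claim induction in grey matter oligodendrocytes only if the increase holds under this definition. White matter, where CC1 remains usable, will provide a separate test, but cannot identify the cells in the horns.

If the additional stains fail, oligodendrocyte conclusions will be confined to white matter. Any grey matter signal will be reported as HSP70 in cells of unresolved identity that may be neurons, and will not be described as consistent with oligodendrocytes.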